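Skimming would have persuaded me that grabbing RNA caps holds influenza polymerase back in the nucleus, because a mutant unable to grab them travels faster. Yet a second such mutant travels normally. The first also lets go of a host enzyme, and probably owes part of its speed to that.

I could equally have believed that a simulated neural network needs its learned wiring, since it fails when connection strengths are reassigned at random. But reassignment probably unsettles its firing too, and a properly balanced untrained network can perform almost as well. Each manipulation does extra damage, which gets charged to its intended target.

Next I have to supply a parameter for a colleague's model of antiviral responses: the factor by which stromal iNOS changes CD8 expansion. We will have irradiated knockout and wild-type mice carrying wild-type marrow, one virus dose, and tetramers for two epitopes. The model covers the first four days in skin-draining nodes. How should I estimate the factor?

A simple ratio of specific counts would treat my knockout chimera as a clean removal, just as I treated the mutant and the scrambled network. What needs to survive here, like host binding or stable firing there, is the inflamed node's ability to collect passing lymphocytes. Intact iNOS knockouts retain it, but a small body of evidence says that irradiated ones can lose it. This could do worse than inflate my estimate. It could push the factor across one, building stimulation into the model where there is suppression.

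I will therefore request uninfected companions for each chimera type, plus infected and uninfected mice of both genotypes that were never irradiated. From identical node sets, I will calculate how much total and bystander numbers rise in each group. If swelling is comparable, I will calculate the specific-cell ratio and check it against the intact animals. If knockout hosts fail to swell, I will tell my colleague that these chimeras cannot supply the parameter.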